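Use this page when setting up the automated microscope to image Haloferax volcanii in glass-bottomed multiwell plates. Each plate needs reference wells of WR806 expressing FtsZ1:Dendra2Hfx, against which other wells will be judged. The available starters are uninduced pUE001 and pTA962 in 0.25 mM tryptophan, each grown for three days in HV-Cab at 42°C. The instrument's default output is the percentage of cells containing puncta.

1. Measure punctum intensity, size and number at one nonsaturating exposure. The starters give similar percentages, although pUE001's multiple small spots are about ten times fainter than pTA962's single focus.
2. Keep pUE001 tryptophan-free throughout, with 0.45 mM uracil and 0.16 mM thymidine. Induced pTA962 makes a poor reference because its foci remain common after regrowth.
3. Grow the pUE001 starter in fresh medium for 12 to 18 hours, which clears its spots. Fill the reference wells with these cells and score their faint midcell rings separately.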